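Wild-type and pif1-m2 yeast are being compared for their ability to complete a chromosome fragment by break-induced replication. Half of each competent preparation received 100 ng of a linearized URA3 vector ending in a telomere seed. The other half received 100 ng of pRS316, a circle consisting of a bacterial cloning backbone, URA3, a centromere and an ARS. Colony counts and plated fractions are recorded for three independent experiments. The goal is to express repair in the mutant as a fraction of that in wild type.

Colony yield is the product of the cells' competence and the chance that the incoming DNA becomes stably inherited. After dividing each count by its fraction plated, we can write linear-vector colonies as L = aTB and circle colonies as C = bT. Here T is competence, B is repair efficiency, and a and b describe the two DNAs.

Dividing gives L/C = (a/b)B, so competence disappears. Provided a/b is shared between strains, dividing the mutant's ratio by the wild type's leaves relative repair efficiency.

That condition can fail when the control circle carries a telomere seed, because such a plasmid may give no transformants in pif1-m2. In this experiment, however, the seed is only on the linear vector. The circle is an ordinary centromeric plasmid, a kind that does transform pif1-m2, and both strains received it. The standard calculation therefore applies:

relative efficiency = (mutant L/C) ÷ (wild-type L/C).

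Calculate this for each of the three experiments, and report the mean and spread. The existing counts are sufficient, and a value reliably below one indicates reduced repair.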